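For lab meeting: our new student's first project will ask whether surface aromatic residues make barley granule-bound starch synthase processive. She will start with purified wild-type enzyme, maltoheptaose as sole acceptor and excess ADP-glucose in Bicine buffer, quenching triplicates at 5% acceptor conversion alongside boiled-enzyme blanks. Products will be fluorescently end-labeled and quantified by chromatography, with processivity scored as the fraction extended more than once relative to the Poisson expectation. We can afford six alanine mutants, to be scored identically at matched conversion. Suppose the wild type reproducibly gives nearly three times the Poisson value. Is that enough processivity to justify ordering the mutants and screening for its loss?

Start by converting the ratio into an absolute number. At 5% conversion, a distributive enzyme makes about 0.05 additions per acceptor, so about 2.5% of extended chains receive more than one glucose. Nearly three times that is about 7%. Even if the whole excess is processive, the enzyme continues after an addition only about one time in twenty, averaging roughly 1.05 glucoses per productive encounter.

That small signal could still be measurable. End-labeling gives approximately molar responses, boiled blanks reveal contaminating longer oligosaccharides, and excess ADP-glucose rules out donor depletion. With good triplicates, a fall from 7% to 2.5% should be visible, although partial effects of single substitutions would be harder to resolve.

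The larger difficulty is what such a fall would mean. The Poisson expectation assumes that maltoheptaose and its products are equally good acceptors. If released maltooctaose is used more readily, some or all of the excess could arise without any processivity, and a mutation that altered length preference would look like a hit. Matching conversion corrects for slower mutants but leaves this ambiguity intact. Moreover, the enzyme normally works inside a starch granule, and surface aromatics may grip neighboring or longer glucans that your assay lacks. Six unchanged mutants would therefore say little about their real role.

So no, this is too little processivity to justify the screen, which would run a high risk of being uninterpretable whichever way it came out. Hold the order and have her first repeat the wild-type assay with amylopectin added. I recall that it promotes processive extension of oligosaccharides by granule-bound synthases, though that needs testing with your enzyme. Have her sample several low conversions, since true processivity leaves a multiply extended fraction that persists as conversion approaches zero. Order the mutants once the wild type shows substantial runs for them to lose.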